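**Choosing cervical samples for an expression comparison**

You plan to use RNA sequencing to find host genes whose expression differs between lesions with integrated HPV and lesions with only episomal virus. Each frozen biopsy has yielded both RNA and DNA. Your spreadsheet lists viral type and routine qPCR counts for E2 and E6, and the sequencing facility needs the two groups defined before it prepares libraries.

**Likely problem:** Sorting by E2/E6 puts integrated samples into the episomal group and weakens real expression differences. An amplicon reports only breaks or deletions that interrupt it, so expect E2 alone to overlook about one integration in four.

**Remedy:** Reclassify with coverage of the entire E1–L1 region. Steps 2 and 4 matter most.

1. Confirm that each sample has intact DNA and one genotype. Long products are unreliable in fixed or degraded material, and the approach is unvalidated for multiple infections.
2. Design genotype-specific primers and hydrolysis probes for five 1–2 kb tiles across E1, E2, E4/E5, L2 and L1. Every gap is a blind spot, so extra short E1/E2 targets are no substitute. Keep the tiles and an E6/E7 reference close in length so that fragmentation affects them equally.
3. Amplify each target separately against its own standards. Increase extension time and check efficiency.
4. Compute R = minimum of (tile copies / E6/E7 copies). Do not average the tiles.
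5. Label samples integrated below 0.1, mixed from 0.1 to 0.9, and presumed episomal above 0.9. Measure identically handled intact controls repeatedly, and reduce the 0.9 boundary if they dip under it.
6. Compute copies per cell = 2 × E6/E7 copies / copies of a single-copy human gene. Above about 40, episomes may swamp an integrant, so flag negatives before admitting them to the episomal group.
7. Sequence junctions in a subset and compare breakpoints with the low tiles. Ligation-mediated PCR also misses junctions, especially after storage. Repeat it with fresh DNA and another restriction enzyme before rejecting a ratio call.

**Remaining uncertainty:** Complete tandem integrants may still enter the episomal group, and deleted episomes may enter the integrated group. A negative call does not rule out precancer.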